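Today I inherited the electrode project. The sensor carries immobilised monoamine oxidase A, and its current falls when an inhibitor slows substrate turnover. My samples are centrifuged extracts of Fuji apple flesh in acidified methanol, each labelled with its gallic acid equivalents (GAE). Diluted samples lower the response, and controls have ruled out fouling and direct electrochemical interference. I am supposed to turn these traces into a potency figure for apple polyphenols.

My electrode responds to anything that inhibits the enzyme, just as a plate assay would. Plotting current against GAE would assign all of that to polyphenols. Yet acidified methanol can leave plenty of apple thaumatin-like protein dissolved, and that protein fraction inhibits monoamine oxidase A. Our interference controls would miss real inhibition from a second source.

I cannot assume every cultivar behaves alike, so I will put extract from 30 mg of flesh on a reducing 15% SDS gel, next to sample buffer. A Coomassie band around 33 kDa would send me to non-denaturing gel filtration.

On Superdex 75, I expect protein at roughly 0.6 column volumes and polyphenols at roughly 0.9 and 1.3. I will strip off the remainder with a small NaOH injection and neutralise it straight away.

Once a second gel shows that the polyphenol pools lack the band, I will remeasure GAE. Then I will test crude extract, protein and pools on fresh sensors, each against its own buffer. Only the cleaned pools will supply my polyphenol potency figures.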